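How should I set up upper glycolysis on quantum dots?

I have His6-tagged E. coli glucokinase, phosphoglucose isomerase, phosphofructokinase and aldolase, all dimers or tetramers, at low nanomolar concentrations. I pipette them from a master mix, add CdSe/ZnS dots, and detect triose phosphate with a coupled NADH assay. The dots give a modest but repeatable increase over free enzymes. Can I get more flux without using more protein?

Best answer: Replace the master mix with separate additions. Your multimers tie the dots into clusters, and they stick too quickly and firmly to rearrange much. Adding consecutive enzymes consecutively probably puts them near each other, although that structure has not been confirmed. Premixing generally gives less flux, and reversing the pathway gives less still.

Start with dots in buffer, then add glucokinase, isomerase, phosphofructokinase and aldolase, in that order. Mix gently and leave 10 minutes after each one.

Also try splitting the dots into four equal portions. Add a portion, then glucokinase, another portion, then isomerase, and continue, with 10 minutes between additions. On dots this can do better again, presumably because each enzyme finds unoccupied surface.

Not every lab sees these gains, so run both versions beside your master mix and a no-dot control in triplicate. Match the enzyme concentrations and final incubation, add glucose and the assay reagents, and read without shaking. Keep whichever has the highest early flux, then titrate the dots upward at fixed enzyme concentrations.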